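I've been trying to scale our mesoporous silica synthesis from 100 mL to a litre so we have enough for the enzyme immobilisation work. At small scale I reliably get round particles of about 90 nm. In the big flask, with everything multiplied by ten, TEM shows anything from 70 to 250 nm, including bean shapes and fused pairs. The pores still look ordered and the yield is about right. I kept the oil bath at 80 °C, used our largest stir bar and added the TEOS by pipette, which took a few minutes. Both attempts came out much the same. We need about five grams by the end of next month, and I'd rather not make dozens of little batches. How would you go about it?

My best bet is slow TEOS addition combined with poor mixing. A stir bar struggles with a litre, so TEOS pools on top and keeps nucleating new particles while older ones grow and fuse. Your ordered pores and normal yield suggest the recipe itself is fine.

I'd keep the concentrations the same and change three things:

- Use an overhead stirrer with a PTFE paddle in a 2 L flask. Start around 500 rpm and adjust for vigorous mixing without heavy foaming. In a trial with water, a drop of dye should disperse within a few seconds.
- Measure the TEOS beforehand and add it over the same time as at small scale. If that was one quick squirt, pour it all into the vortex within about ten seconds.
- Match the temperature of the liquid to that in your small flask. A litre can take an hour to warm and may settle well below the bath temperature, which is my second suspect. Fit a condenser, and add the base shortly before the TEOS.

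Time how long the mixture takes to turn cloudy and compare it with a small batch. A lingering oily layer points to mixing, while late clouding without one suggests low temperature or pH. Check an aliquot by TEM before working up the lot. If the particles are uniform but too large, reduce the base slightly for a sodium hydroxide or ammonia recipe.

If the next litre is still broad, or you can't borrow a stirrer, try 250 to 300 mL and run several flasks in parallel. Each millilitre of TEOS gives at most 0.27 g of silica, so a typical recipe using 10 mL per litre needs about three one-litre runs or eight 300 mL runs, allowing for losses.

Pool the good batches before removing the template, so all your enzyme work uses one lot. Check the pore size early too, since standard CTAB pores of around 3 nm exclude many enzymes.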